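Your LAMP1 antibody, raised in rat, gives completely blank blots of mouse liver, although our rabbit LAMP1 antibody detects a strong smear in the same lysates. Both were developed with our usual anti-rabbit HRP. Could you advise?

The likeliest cause is the secondary antibody. Anti-rabbit HRP will not usefully recognise a rat primary, so you need an anti-rat IgG HRP conjugate. Your rabbit antibody result already shows that LAMP1 is present and transfers well.

Start with the anti-rat secondary at about 1:5,000 for an hour at room temperature. Choose one cross-adsorbed against mouse IgG, because immunoglobulin in liver lysates can otherwise give bands near 50 and 25 kDa. If you kept the blank membrane, you can reuse it without stripping: wash in TBST, reblock, and repeat the rat primary overnight at 4°C at the datasheet dilution before adding the new secondary. Expect a broad smear around 100 to 120 kDa, as LAMP1 is heavily glycosylated.

Should it remain blank, spot 1 µL of the rat primary onto nitrocellulose, let it dry, block, and develop with the anti-rat secondary. No spot points to the detection reagents. A strong spot means that pairing works, so next compare reduced and non-reduced lysate, since some LAMP1 epitopes depend on intact disulphide bonds. If neither gives a signal, please send us the lot number and blot images so we can investigate.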